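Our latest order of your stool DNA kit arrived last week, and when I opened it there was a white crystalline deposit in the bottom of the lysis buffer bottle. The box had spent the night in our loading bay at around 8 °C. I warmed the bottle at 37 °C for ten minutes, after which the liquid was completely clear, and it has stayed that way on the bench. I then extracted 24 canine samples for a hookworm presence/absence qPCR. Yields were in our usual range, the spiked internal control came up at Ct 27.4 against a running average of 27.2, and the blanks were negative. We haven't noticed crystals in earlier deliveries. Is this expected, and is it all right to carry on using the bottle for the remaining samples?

Yes, this is expected after a cold night, and you can carry on using the bottle. The detergents or concentrated salts in lysis buffers commonly crystallise when chilled, and warming to 37 °C redissolves them without harming the buffer. Your earlier deliveries probably just stayed warmer.

Because you dissolved the deposit before using any, the buffer's concentration is unchanged. Your results agree: yields were normal, the blanks were negative, and a 0.2 Ct difference in the internal control is within ordinary variation between runs. There is no need to repeat the 24 extractions.

For the remaining samples:

- Keep the bottle tightly capped at room temperature, about 15 to 25 °C, away from cold windows and floors.
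- Check the bottom before each session, since pipetting from above crystals gives you weaker buffer.
- If they return, warm it as before until clear, and swirl gently to avoid foaming.

It is also worth a glance at any other kits from the same delivery, as their buffers may need the same warming before first use.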